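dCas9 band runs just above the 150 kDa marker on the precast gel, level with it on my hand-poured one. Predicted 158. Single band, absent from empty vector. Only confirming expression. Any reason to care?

No, that's fine. A single band at about the predicted size that is absent from the empty vector confirms dCas9 expression, and I wouldn't rerun it.

The gap between 150 and 158 kDa is only about 5%, within the normal sizing error of SDS-PAGE. Differences in acrylamide percentage and buffer chemistry easily cause a shift that small, especially with prestained markers, whose apparent sizes vary between gel systems.

Note the gel type and ladder with whichever image you keep, and move on to testing knockdown.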